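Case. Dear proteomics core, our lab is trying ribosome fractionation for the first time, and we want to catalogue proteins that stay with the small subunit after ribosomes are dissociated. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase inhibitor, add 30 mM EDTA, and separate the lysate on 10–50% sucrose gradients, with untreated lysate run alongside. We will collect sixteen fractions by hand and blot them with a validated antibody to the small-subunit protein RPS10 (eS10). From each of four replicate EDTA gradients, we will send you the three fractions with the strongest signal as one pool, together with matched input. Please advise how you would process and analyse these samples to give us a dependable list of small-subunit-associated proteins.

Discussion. The list depends on whether the three strongest RPS10 fractions actually contain the small subunit. Adding 30 mM EDTA to 10 mM magnesium leaves about 20 mM spare chelator and drives free magnesium below micromolar levels. Incomplete dissociation is therefore unlikely. Hand collection is also a minor concern, since a pool spanning three of sixteen fractions tolerates small shifts.

That same excess, however, removes the magnesium that holds ribosomal RNA folded. EDTA-treated subunits loosen, sediment more slowly and can shed proteins. Slower sedimentation alone would be harmless, because the blot would follow the particle. Loss of the marker would not be. From structural knowledge, eS10 is a small protein on the exposed beak of the subunit head, so its release is a credible risk, although the stated facts cannot establish it.

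A free protein of about 19 kDa sediments near 2S and would remain in the top two or three fractions while an unfolded subunit of roughly 30S travelled into the gradient. Once released, it separates from its binding site and has little chance to rebind. If even half came off, those top fractions could rival the subunit peak on the blot. The pool would then be largely soluble cytosol, and all four replicates could agree. Antibody validation would not reveal this, nor would the untreated gradient, where eS10 should remain bound. Comparison with input would still yield a convincing list of enriched proteins.

The fractions should therefore be chosen by 18S rRNA. Before pooling, run RNA from an aliquot of every EDTA fraction and select the intact 18S peak with the least 28S, regardless of where RPS10 lies. Because unrelated complexes such as proteasomes can sediment nearby, also submit the flanking fractions on each side as separate samples.

The core should then remove sucrose by bead cleanup, digest with trypsin and quantify peak, flanks and input by label-free mass spectrometry. Proteins that peak with the bulk of the small-subunit proteins in at least three replicates can be reported with reasonable confidence as candidates co-sedimenting with the EDTA-treated subunit. No pool should be sent on RPS10 signal alone.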